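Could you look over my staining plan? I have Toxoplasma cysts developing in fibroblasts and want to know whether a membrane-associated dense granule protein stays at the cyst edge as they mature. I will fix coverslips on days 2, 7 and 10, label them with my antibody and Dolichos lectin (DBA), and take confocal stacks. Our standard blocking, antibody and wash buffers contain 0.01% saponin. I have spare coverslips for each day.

Change the buffers first. Cysts become more sensitive to detergent with age, and even 0.01% saponin, left in throughout, can strip GRA5 from mature rims. Your protein could likewise seem to move inward.

Fix three coverslips per age in 4% paraformaldehyde for 10 minutes and quench with 0.1 M glycine.

1. Give the first 0.01% saponin once for 10 minutes, wash, and use no detergent afterward. Judge membrane localization here.
2. Block the second in 0.01% saponin for 30 minutes at room temperature and keep it in during staining. You need this because pulsed cysts show no DBA on days 1 to 3.
3. Handle the third like the second, substituting 0.2% Triton X-100, as an extraction control.

Find cysts by transmitted light and confirm them with a bradyzoite marker. For every age and treatment, divide rim-positive cysts by cysts imaged. If the rim survives only the pulse, suspect extraction. Proteins differ, and GRA7 tolerates continuous saponin, so pilot yours on days 2 and 10.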